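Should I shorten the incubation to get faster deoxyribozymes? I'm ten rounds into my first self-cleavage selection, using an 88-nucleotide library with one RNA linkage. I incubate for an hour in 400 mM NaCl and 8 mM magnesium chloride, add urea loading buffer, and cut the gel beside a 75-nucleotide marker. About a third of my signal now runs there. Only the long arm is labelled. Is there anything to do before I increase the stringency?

Uncut DNA can migrate at your product's position. With that much salt carried over, some guanine-rich strands fold even in 7 M urea and stay compact throughout the run. Shorter incubations won't remove them, since they can fold after the reaction ends.

Confirm cutting first. Put a second, different label on the short arm. Real cleavage sends it into a small fragment, while folding leaves both labels in your fast band. Also try an all-DNA version with your present procedure. If it gives the band too, that band isn't evidence of RNA cleavage. There is too little evidence to say how common this is, so let those lanes tell you.

Either way, change your workup. Quench with 16 mM EDTA, precipitate with ethanol, and wash with 70% ethanol. EDTA alone leaves all that sodium available. Resuspend in 7 M urea containing EDTA and no added salt. Have the gel waiting, heat for five minutes at 90 °C, and **load right away**, because even brief cooling permits refolding.

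If you see both fragments, raise the stringency. If you mostly have folded strands, restart from an early round using the new procedure.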